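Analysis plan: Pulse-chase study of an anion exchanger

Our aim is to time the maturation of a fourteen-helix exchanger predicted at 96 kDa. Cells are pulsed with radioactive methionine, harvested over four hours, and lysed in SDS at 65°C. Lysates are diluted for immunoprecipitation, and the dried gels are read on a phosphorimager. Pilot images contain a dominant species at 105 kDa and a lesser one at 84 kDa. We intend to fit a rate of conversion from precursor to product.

No rate will be fitted until both species have been tested for dependence on handling. Treating 105 kDa as the glycosylated product is unsafe because SDS lysis at 65°C can aggregate most of a multipass protein into one band about a quarter above the monomer. Radiolabel cannot distinguish them. Anomalous SDS binding could also put the real glycosylated monomer at 84 kDa.

Early and late samples will therefore be divided. One portion will follow the pilot procedure. Membranes from the other will be extracted overnight at 4°C with 1% dodecyl maltoside and protease inhibitors, cleared, and immunoprecipitated cold. Elution will be overnight in reducing SDS buffer at room temperature. Paired portions will occupy adjacent lanes.

A species that gains signal from a lower one under harsh handling will be classed as probable aggregate, and checked for growth in mild extract held at 37°C for 0 to 2.5 hours. This will not establish its composition. Remaining species will be assigned using Endo H, PNGase F and mock digests, and kinetics will come only from gently prepared samples.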